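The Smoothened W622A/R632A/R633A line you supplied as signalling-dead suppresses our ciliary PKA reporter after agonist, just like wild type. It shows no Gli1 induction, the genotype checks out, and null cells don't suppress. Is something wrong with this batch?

Probably not. W622A/R632A/R633A can suppress a ciliary PKA reporter while failing to induce Gli1, so "signalling-dead" was too broad a description. Evidence on this is mixed, so check it in your cells.

The null suggests the suppression needs SMO, but the mechanism is unresolved. The mutant may retain some PKA inhibition, or fail at another step needed for transcription. I'd check three things:

1. Residual PKA binding may be enough to suppress the reporter when SMO is overexpressed. Compare cilia with matched SMO intensity, and reduce expression if suppression occurs only in the brightest.
2. Handling may differ between lines, since long washes allow dephosphorylation. Interleave wells, fix at identical times and check raw phospho and total reporter signals separately.
3. The mutant might lower ciliary cAMP through GPR161 exit or, less likely, Gi coupling. Stain for GPR161 after agonist, and try overnight pertussis toxin at 100 ng/ml with a known Gi response as a control.

To probe the mechanism, compare wild type, mutant and null, with and without agonist, across a titration of a cell-permeant cAMP analogue. Losing suppression only in the mutant points to an effect on cAMP, while persistence at submaximal doses favours residual PKA inhibition.

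Meanwhile, use the null as your reporter negative control, keep the mutant for Gli1 and report both readouts. For a mutant with impaired suppression, try A635S, which makes the PKA pseudosubstrate motif phosphorylatable, so PKA probably releases it. Test it alongside wild type and null, as it may not reach the null level. A fresh vial is unlikely to change your result.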